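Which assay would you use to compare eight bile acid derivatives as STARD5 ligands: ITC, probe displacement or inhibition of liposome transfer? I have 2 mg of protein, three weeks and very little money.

I would use ITC, provided you have cheap access to a small-cell instrument. It is established for bile acid binding to STARD5, needs no label, and suits these fairly soluble ligands. The other two assays could take your three weeks just to validate.

Protein is tight but sufficient. At roughly 25 kDa, loading 300 µL at 30 µM uses about 0.23 mg, giving only eight runs. Start instead at 20 µM, which gives about thirteen, enough for a reference, eight derivatives and a few repeats. A 1.4 mL cell would use too much.

Dialyse the protein as one batch into phosphate or HEPES buffer with 150 mM NaCl, and dissolve the ligands in the dialysate. Begin with cholic or chenodeoxycholic acid at 400 to 500 µM in the syringe, using about nineteen 2 µL injections at 25 °C. Match any DMSO exactly, stay below each ligand's critical micelle concentration, and run ligand-into-buffer blanks first, since they cost no protein. For weak binders, raise the ligand concentration and fix the stoichiometry at one. A flat trace can mean little binding enthalpy, so try another temperature before calling a compound inactive.

Spend the first week on the reference, the second on the derivatives and the third repeating the comparisons that matter most. Treat twofold differences from single runs as ties.

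Switch to probe displacement if the reference gives poor heats, the derivatives are poorly soluble or instrument time is too expensive. It uses far less protein and allows proper replication, but you must first show that your probe binds saturably and is displaced by a known bile acid. Without a working probe, use a SYPRO Orange thermal shift at about 2 µg per well for a rough ranking. That also makes a cheap prescreen for ITC.

I would skip liposome transfer, because bile acid derivatives can alter membranes and sterol exchange themselves, so an effect need not reflect binding.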